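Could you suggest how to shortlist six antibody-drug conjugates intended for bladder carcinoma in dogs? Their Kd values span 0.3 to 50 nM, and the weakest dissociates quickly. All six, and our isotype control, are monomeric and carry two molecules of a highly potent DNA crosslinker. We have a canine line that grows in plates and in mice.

Uneven drug loading is the usual worry, but yours is matched. I'd think instead about having a control that can cause the very response you score, since it may use up the range in which differences appear. In optogenetic maze tests, light alone can drop control mice to chance, possibly by distracting them, leaving no memory deficit to detect.

Your isotype may likewise empty the wells at concentrations where the 50 nM antibody has barely bound. That candidate would then seem to gain nothing from targeting.

Such a conjugate can match isotype in a viability assay yet control tumours best. The evidence is narrow, so treat it as a possibility to test in your canine model. Shortlist whatever internalizes and still binds specifically after conjugation, titrating well above Kd. Compare those in xenografts at equimolar doses, with the isotype included, and lower the dose about threefold at a time until they diverge. Before choosing, measure circulating antibody for three weeks or more and watch six to seven weeks for regrowth.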